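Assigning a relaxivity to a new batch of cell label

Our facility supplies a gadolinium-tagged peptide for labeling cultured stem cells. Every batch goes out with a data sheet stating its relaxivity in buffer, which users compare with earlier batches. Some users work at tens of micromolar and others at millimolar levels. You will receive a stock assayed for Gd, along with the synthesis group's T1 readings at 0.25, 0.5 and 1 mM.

1. Prepare eight dilutions covering 0.02 to 2.5 mM Gd, if soluble. Peptide conjugates may associate as concentration rises, and slower tumbling can increase relaxivity about twofold. The three supplied readings could fall near a line and conceal this.
2. Measure T1 at one field and temperature, with replicates of the buffer and lowest dilutions. Background dominates those tubes, so a biased blank can imitate a trend.
3. Obtain a separate r1 for each dilution as (sample rate − buffer rate)/c, where rate is 1/T1 in s⁻¹ and c is mM Gd. This is the essential step, because a pooled slope is dominated by the strongest solutions.
4. Chart r1 with error bars against log concentration. Enter one number on the sheet only if the chart is level, since only then does it serve all users.
5. Otherwise, supply the curve and compare batches at matched concentrations, so that dilution is not mistaken for a batch difference.
6. Repeat this for every new conjugate. Association has been inferred for only a few peptides and cannot be assumed.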